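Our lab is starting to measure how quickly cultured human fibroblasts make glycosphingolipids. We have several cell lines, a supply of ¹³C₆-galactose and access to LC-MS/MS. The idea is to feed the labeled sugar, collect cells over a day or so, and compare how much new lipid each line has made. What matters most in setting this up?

A rushed experiment could make synthesis look far too low by restricting glucose and counting only M+6. Add 2.5 mM tracer to regular DMEM containing 25 mM glucose. Despite reducing dilution, low-glucose and glucose-free media reportedly label much less well. Evidence is sparse, so pilot 0, 5 and 25 mM for 24 hours at fixed tracer before lowering it. For lactosylceramide and GM3, sum M+6 and M+12 (singly charged shifts of 6.02 and 12.04). Epimerization labels their glucose as well, so expect most labeled molecules at M+12.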